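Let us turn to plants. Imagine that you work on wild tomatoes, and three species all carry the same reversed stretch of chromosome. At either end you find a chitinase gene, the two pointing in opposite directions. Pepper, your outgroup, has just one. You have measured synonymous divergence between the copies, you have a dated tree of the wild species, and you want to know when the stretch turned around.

Most people would divide that divergence by twice the plants' neutral rate, assuming staggered breaks made the copies and the inversion together. But suppose the gene doubled in tandem after pepper branched off, and the inversion later broke between the copies. You would see the same picture, and such breaks are too common for parsimony to settle it. So place the inversion between the carriers' common ancestor and their split from the nearest noncarrier. Barring later gene conversion, your calculation gives a rough maximum, unless shared spacer DNA and broken genes point to one event.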